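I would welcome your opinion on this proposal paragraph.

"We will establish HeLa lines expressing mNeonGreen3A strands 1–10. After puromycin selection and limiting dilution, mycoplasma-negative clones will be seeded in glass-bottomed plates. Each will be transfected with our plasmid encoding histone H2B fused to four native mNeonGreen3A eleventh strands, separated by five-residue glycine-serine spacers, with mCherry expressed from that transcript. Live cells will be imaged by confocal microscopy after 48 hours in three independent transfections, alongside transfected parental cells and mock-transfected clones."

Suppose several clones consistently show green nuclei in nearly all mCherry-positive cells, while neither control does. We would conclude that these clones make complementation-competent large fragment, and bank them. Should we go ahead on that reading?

What else could turn these nuclei green? The large fragment should be essentially dark without its eleventh strand, and any residual fluorescence or cellular autofluorescence would appear in the mock-transfected clones. The tagged histone cannot form a chromophore alone. Bleed-through from mCherry, green emission from its immature forms and autofluorescence caused by transfection would all appear in the transfected parental cells. With both controls negative, the signal evidently needs both components.

Next I consider whether the fragments are compatible. The word "native" gives me brief pause, because split mNeonGreen systems use an engineered eleventh strand. Here, though, it refers to the strand belonging to mNeonGreen3A itself, and a mismatch would cause a weak or absent signal anyway. Similarly, five-residue spacers might prevent all four repeats from being occupied, but that would reduce brightness without creating false positives. You make no claim of fourfold amplification.

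The large fragment also has to reach the histone. At roughly 25 kDa it should enter nuclei by diffusion, or it can bind before the histone is imported. Excess tagged H2B might disturb chromatin, but it is only a transient test reagent and has no bearing on the untransfected stocks you would bank.

Could the clones be mosaic or partly silenced? Since mCherry comes from the same transcript, it identifies cells expressing the test construct, and green nuclei in nearly all of them argue against a large nonexpressing population. The assay does not establish long-term stability or sensitivity for scarce endogenous proteins, but your conclusion claims neither.

I see little risk of this result misleading you, and I am confident that it would show these clones make complementation-competent large fragment. I would go ahead as planned and bank them.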